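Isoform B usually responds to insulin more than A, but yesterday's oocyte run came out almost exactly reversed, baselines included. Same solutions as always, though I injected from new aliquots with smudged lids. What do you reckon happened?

You most likely swapped the A and B aliquots. A biological change would hardly exchange both the baselines and the insulin responses, and the smudged lids provide an easy way for it to happen. The other candidate is a swap later on, among the dishes, vials or spreadsheet columns.

1. Check the raw output against your dish labels and sample order, since that takes only minutes.
2. Test whatever remains in the suspect tubes. If the transcripts differ enough in length, run them on a denaturing gel beside known A and B. Otherwise, use isoform-specific RT-PCR or sequence an RT-PCR product. Leftover injected oocytes will also do if the tubes are empty.
3. Repeat with cRNA of certain identity, injecting equal amounts into oocytes from one frog, about ten per group with and without insulin. Include water controls and, if possible, the suspect aliquots.

If the trusted cRNA behaves normally and the suspect tubes reverse again, you have your answer. If both reverse, sequence the templates and make fresh cRNA, as the mix-up may be further upstream.

Set aside the rest of that aliquot batch until it's checked, and only relabel yesterday's data if you confirm the identities independently. For the next batch, use a different tube colour for each isoform and freezer labels on the sides.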